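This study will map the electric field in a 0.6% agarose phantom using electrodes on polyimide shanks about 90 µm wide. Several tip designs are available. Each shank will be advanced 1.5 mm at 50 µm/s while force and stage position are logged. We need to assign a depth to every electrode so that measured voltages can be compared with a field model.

Depths will come from images, because blunt or thick tips can open conical cracks and stop well short of stage travel, at up to roughly tenfold force. Dismissing that force as shaft drag would place electrodes too deep on the map. As findings are mixed across laboratories, pilot runs will check our setup through withdrawal forces and DiI crack videos, accepted only where dyed and undyed forces agree. Substantial pull, or rising force without cones, will prompt lubrication and reimaging. We will map with 30° tips, 25.4 µm thick, sharpening any that produce cones.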